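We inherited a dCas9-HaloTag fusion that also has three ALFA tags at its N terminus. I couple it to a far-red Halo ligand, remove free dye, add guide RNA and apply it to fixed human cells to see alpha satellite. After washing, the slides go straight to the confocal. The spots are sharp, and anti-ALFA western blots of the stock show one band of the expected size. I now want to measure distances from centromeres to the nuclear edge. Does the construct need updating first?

No, you can go ahead with it. The length of an ALFA array affects image brightness when the array recruits the fluorescence, specifically through an anti-ALFA minibody (a nanobody joined to Fc) and a labelled secondary. For that kind of staining, three tags would be a poor choice, and you would want six on either end of dCas9.

Your fluorescence comes from the Halo ligand. Each HaloTag binds one ligand covalently, and the ALFA copies serve only your western blot. Multiplying them would leave the amount of dye per protein unchanged.

Continue labelling as you do now, add a DNA counterstain, and include a sample without guide to reveal nonspecific spots. Collect z-stacks without saturating the detector. Segment each nucleus from the counterstain, find the centre of each spot, and calculate its shortest three-dimensional distance to the boundary using the correct voxel dimensions. Use multicolour beads to check channel registration, since an offset between the far-red and DNA images would bias those distances. Keep fixation and mounting consistent so that nuclear shape is comparable.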